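Measure a freshly cast microchannel at 40 micrometres deep, and you might happily calculate its flow. In a water-softening polymer composite, you would be badly wrong. The channel must still be soaked and heat sealed, and you should expect only 10 to 20 micrometres to remain.

A diagnostic blot can be just as flattering. When mitochondrial ribosomes are faulty, one subunit of respiratory complex IV may stay plentiful, possibly because it is long-lived, although the enzyme's activity has dropped. Both measurements are accurate, but success depends on something that neither examines.

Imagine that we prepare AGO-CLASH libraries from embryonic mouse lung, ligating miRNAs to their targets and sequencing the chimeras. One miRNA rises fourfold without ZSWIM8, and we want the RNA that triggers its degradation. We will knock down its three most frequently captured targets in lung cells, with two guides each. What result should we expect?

Capture tells us that an RNA binds, much as casting gives us a groove and the blot gives us a subunit. What remains unexamined is whether it pairs extensively with the miRNA's 3′ region, as triggers usually do. So don't be surprised if the miRNA stays put all three times. Real triggers can have modest counts, probably because expression and ligation efficiency weigh so heavily. Results vary among laboratories, so we must check our own data.

Start again with all the bound sites. Ask for a perfect seed match, followed by no more than seven consecutive mismatches, and a run of at least six pairs within the miRNA's last 13 nucleotides. Keep sites where both paired segments are conserved across vertebrates. Now calculate binding energy for the 3′ region alone, and put the most negative first. If known triggers come out near the top for their miRNAs, knock down your leading three, and confirm any hit by deleting its site.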